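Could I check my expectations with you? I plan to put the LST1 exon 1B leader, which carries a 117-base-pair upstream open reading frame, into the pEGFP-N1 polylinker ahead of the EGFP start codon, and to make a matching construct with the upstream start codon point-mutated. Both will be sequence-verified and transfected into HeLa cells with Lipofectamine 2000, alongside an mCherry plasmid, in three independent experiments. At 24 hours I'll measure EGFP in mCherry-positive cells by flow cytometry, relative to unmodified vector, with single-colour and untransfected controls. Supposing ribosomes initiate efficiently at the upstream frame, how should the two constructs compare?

The comparison turns on how many scanning ribosomes reach EGFP. Your upstream frame is about 39 codons, which takes roughly ten seconds to translate at a few codons per second. That is long enough for many initiation factors to be lost, so reinitiation should be limited. As a rough illustration, if 80 to 90% of ribosomes start upstream and a tenth of those reinitiate, EGFP receives about 20 to 30% of its usual traffic. Mutating the upstream AUG should return most of it.

Could the leaders instead change transcription, which mCherry on a separate plasmid would not reveal? To mimic that result, your two constructs would need to differ severalfold in transcription. They share the same strong CMV promoter and differ by a point mutation downstream of it, so that is unlikely. An insertion effect is more plausible against empty vector, which makes the mutant your best comparator. Upstream translation could also destabilise the message, but that would be a consequence of the upstream frame and would push in the same direction.

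Timing and capacity look comfortable too. EGFP matures in about an hour and persists for a day or so, so at 24 hours fluorescence reflects accumulated synthesis for both constructs. Abundant transcript does not exhaust this repression, since each message carries its own upstream frame. The brightest cells may compress the difference, so keep the signal on scale and compare at matched mCherry levels.

You should expect the intact leader to give clearly less EGFP than the mutant, plausibly three- to tenfold less as a rough estimate, with the mutant approaching unmodified vector without necessarily matching it. That would show that the upstream start codon represses downstream expression. You would need EGFP mRNA measurements only to divide the effect between translation and message abundance.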